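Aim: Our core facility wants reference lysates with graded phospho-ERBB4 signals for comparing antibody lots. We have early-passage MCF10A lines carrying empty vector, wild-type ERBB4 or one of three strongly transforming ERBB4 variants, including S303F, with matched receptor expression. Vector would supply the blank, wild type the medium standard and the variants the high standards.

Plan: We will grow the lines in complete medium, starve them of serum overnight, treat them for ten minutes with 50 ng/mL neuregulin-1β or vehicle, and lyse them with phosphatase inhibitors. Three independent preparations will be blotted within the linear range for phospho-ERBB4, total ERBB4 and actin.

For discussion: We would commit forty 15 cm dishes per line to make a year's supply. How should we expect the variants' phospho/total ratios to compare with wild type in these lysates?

Ten minutes with 50 ng/mL neuregulin-1β is likely to drive wild-type ERBB4 close to its maximum phosphorylation. That matters because an activating variant such as S303F, in the extracellular dimerisation region, probably works by making active dimers easier to form. Abundant ligand does the same for wild type, leaving the mutation little to add. Transformation also reflects signalling over days, so a modest advantage at low ligand, or slower shutoff, could transform strongly without raising the ten-minute peak.

Our other choices look sound. Matched expression removes receptor abundance as an explanation for differences, phosphatase inhibitors protect the signal, and blotting in the linear range rules out detector saturation. None of these prevents saturation in the cells, however, and three preparations could simply give us three sets of overlapping medium and high standards.

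The vehicle lysates are where the variants have the best chance of exceeding wild type. Even there, the signals may be weak after starvation and differ between variants, so we cannot count on them for a useful ladder.

We should therefore expect the stimulated variants to have phospho/total ratios close to stimulated wild type. We can be fairly confident that they will not form a dependable higher tier, although an individual variant or phosphosite might show some increase.

We should not commit forty dishes per line. Instead, we will use stimulated wild type as the high standard and mix it with vehicle-treated wild-type lysate to make the intermediate levels, which keeps total receptor and protein constant. Stimulated vector will supply the blank. Before scaling up, we will blot one small mixing series to confirm that it spans the range we need.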